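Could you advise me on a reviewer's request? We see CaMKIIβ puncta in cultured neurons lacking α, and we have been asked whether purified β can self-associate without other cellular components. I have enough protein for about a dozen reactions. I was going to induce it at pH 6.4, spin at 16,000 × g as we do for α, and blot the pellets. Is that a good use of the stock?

Spend your protein on a 100,000 × g assay. The spin you use for α misses most β clusters, which seem to be smaller or less compact, so you could send the reviewer a false negative.

Begin by clearing the stock at 100,000 × g for 45 min at 4 °C, then divide it into replicate pairs. In one tube of each pair, give 0.5 µM β five minutes at room temperature in low-salt pH 6.4 buffer containing 1 µM calmodulin, 2 mM CaCl2, 10 mM MgCl2 and 1 mM ADP. Hold its partner at pH 7.4 with EGTA and no calcium, calmodulin or ADP. Spin matching volumes at 100,000 × g for 30 min at 4 °C.

Blot the supernatants too, and show pellet/(pellet + supernatant) for both conditions with their ratio. The untreated partner accounts for free kinase that sediments. Try one pair first, and if that control mostly pellets, recheck the stock and spin more briefly. Keep α out of these tubes, since it can carry β down.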